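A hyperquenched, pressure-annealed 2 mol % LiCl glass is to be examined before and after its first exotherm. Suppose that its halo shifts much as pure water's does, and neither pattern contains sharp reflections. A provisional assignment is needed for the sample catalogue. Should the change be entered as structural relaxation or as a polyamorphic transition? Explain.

Model answer: Crystallization could release heat, but the lack of sharp reflections argues against it. The evidence consists of end states, which unlike processes can share. Where solute dominates a glass, simple relaxation can pass for water's transition, probably because mobility arrives at a similar temperature. Laboratories place that crossover differently, from about 5 to 10 mol % LiCl, so check composition and route against it. Samples near or above it need a search for the dense state's separate glass transition, backed by diffraction.

At 2 mol %, this glass is well below even the lower estimate, which applies to its own preparation route. The ordinary comparison with water therefore serves. Record the shift, and enter it provisionally as a polyamorphic transition.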